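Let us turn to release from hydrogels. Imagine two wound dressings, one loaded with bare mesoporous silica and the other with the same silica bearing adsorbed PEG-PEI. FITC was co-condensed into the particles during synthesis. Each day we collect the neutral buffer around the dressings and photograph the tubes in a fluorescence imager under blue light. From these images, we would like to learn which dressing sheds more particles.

The light from fluorescein depends on its immediate surroundings as well as its amount. Adsorb PEG-PEI onto these particles and you may need roughly five to twenty times as many to get the same glow. You might have predicted the reverse from their positive surface. One proposed explanation is that PEI holds protons near the dye. Whatever the cause, comparing our photographs could put the dressings in the wrong order.

That factor has not been widely tested, so measure yours. Image identically washed suspensions at equal silica concentration and exposure, subtract the blank from each, and divide coated by bare.

Then, to measure release, take the particles apart. Prepare standards from each loading suspension in the release buffer. Bring them, the blanks and your collected samples to 1 M sodium hydroxide, and rock overnight so that the silica dissolves. Image equal volumes, exciting near 490 nanometres and detecting near 520. Subtract the blank and divide by that formulation's standard slope. You now have comparable concentrations, though they include any label that leaked out on its own.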